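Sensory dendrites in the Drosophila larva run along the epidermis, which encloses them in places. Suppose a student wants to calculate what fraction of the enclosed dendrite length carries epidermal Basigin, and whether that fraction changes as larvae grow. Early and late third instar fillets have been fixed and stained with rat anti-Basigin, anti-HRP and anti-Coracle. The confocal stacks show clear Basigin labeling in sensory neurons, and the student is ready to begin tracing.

Stain new fillets with anti-Basigin before fixation, and trace those instead. In tissue fixed first, epidermal Basigin can be undetectable even though neurons label well, so the calculated fraction could reflect neuronal protein alone.

Incubate each live fillet for 15 minutes at room temperature in antibody diluted in detergent-free saline, initially 1:100. Give three 3-minute PBS rinses, then fix for 18 minutes in 4% paraformaldehyde. Block, counterstain and apply secondaries in Tween-20 buffers, trying 0.3% first. The rat antibody reportedly needs Tween-20 in place of Triton X-100, although that substitution alone will not restore the epidermal signal.

At each age, image fixed-first and no-primary controls with matching settings. Look for Basigin at epidermal cell borders before measuring anything. Then divide the dendrite length positive for both Basigin and Coracle by the total Coracle-positive dendrite length.

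Signal along a dendrite may still come from either cell, so test its source by epidermal knockdown. Because antibodies can cluster proteins on living cells, also check the pattern against a Basigin GFP protein trap.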